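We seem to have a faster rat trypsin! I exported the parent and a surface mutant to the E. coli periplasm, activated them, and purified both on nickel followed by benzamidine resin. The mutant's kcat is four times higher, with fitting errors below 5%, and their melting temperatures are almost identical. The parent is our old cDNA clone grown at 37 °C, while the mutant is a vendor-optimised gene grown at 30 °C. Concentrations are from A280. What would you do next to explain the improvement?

I would hold off on mechanism, because your parent alone might vary fourfold between those two production routes. Benzamidine binding does not certify full activity, and neither similar melting temperatures nor small fitting errors establish equal preparation quality.

1. Make the mutation directly in the old clone, so both genes otherwise match.
2. Compare purified parent from 30 and 37 °C cultures, then grow both proteins at the temperature giving higher specific activity. Handle them identically, even if one yields little. These first two steps matter most.
3. Titrate several independent preparations with p-nitrophenyl guanidinobenzoate. Record their active fractions and calculate kcat from Vmax divided by titrated sites.
4. Allow for substrate inhibition if rates drop, and lean on kcat/Km if saturation is doubtful.
5. If the advantage exceeds the variation between preparations, confirm it with both proteins grown at the other temperature.

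Codon and temperature effects on kcat are sparsely documented, and their direction varies, so you cannot adjust them away. Your present result is an apparent difference that could reflect either mutation or expression.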